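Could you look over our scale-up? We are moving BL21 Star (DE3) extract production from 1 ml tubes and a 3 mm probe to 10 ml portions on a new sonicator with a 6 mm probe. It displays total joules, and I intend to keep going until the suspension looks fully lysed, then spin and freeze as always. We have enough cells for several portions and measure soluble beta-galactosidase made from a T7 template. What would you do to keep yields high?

Calibrate energy together with run-off, a warm incubation after clarification. Your habit of freezing directly works at optimal lysis, but sacrifices recoverable activity if the new probe overshoots. The small-probe optimum, about 540 J/ml, may not transfer, so begin with 2,700, 5,400, and 10,800 J per portion. Clarify and halve each lysate. Freeze one half immediately, and give the other an hour at 37°C and a second spin first. Expect run-off to help at excessive energy, although this needs checking on your instrument. Adopt whichever pairing gives the most soluble enzyme, and confirm it with fresh cells.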